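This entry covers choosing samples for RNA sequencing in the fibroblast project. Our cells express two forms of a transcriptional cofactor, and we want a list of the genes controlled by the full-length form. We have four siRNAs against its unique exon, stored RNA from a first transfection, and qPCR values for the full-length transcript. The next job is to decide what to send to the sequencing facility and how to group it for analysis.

1. Measure both forms and a shared region for every siRNA before choosing. This matters most, because an siRNA often reproducibly raises or lowers an isoform it does not match. The shift is usually smaller than the target's, and its direction varies between siRNAs. Choosing on target depletion alone can fill our list with genes responding to the shorter form.

2. Keep all four siRNAs separate. Pooling conceals their individual effects, and agreement between just two can mislead.

3. Add a non-targeting control, a second independent control transfection, siRNAs against the shorter form and a pool against both. These supply the baseline, the noise, and the responses to sibling and whole-gene loss. The pool alone could miss isoform-specific responses.

4. Convert readings to fractions of control with 2^(−ΔΔCt). Record full-length as T, the shorter form as S, and T/S. For illustration, T = 0.3 gives a ratio shift of 0.25 when S = 1.2, but 0.43 when S = 0.7, so equal knockdowns need not be equivalent samples.

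5. Collect three independent transfections. Treat a recurring change in S beyond control variation as real. Evidence from other systems is limited, and some siRNAs leave siblings alone, so we need our own values.

6. Compare the shared signal with fT + (1 − f)S, where f is the full-length fraction at baseline. Disagreement suggests an assay problem or an overlooked transcript.

7. Submit the controls and every siRNA that puts T clearly below both 1 and S. Sibling movement alone is no reason for exclusion. Label similar falls in both forms as whole-gene knockdown.

8. Compare each gene's response with T, S and T/S. Prioritise responses that persist whether S rises or falls and differ from those after shorter-form knockdown. Mark the rest as unresolved, because sibling changes or off-target effects could explain them.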